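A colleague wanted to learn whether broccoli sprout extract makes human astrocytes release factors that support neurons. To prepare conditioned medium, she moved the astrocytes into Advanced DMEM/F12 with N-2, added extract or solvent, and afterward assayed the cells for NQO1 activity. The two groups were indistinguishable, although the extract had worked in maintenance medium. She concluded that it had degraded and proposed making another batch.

Her conclusion is premature. Advanced DMEM/F12-based medium can itself activate astrocytic Nrf2, potentially leaving a Keap1-directed inducer with nothing to add. Solvent controls in that medium conceal the rise. She should compare solvent, extract and 10 nM CDDO-Me for about 30 hours in maintenance medium, her conditioning medium and Neurobasal with B-27. If her conditioning medium raises the solvent readings and CDDO-Me also fails there, she should replace the base before remaking anything. Evidence for this effect is limited, and the comparison will show whether it extends to her extract.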